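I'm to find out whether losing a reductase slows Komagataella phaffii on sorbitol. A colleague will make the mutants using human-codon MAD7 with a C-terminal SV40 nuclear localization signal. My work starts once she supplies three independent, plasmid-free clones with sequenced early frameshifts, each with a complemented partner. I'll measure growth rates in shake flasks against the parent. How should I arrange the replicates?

Off-target damage is the obvious concern, but the complemented strains will show whether any defect belongs to this gene.

What catches my eye is the reliance on a tag to get an enzyme into its workplace. Poor transport makes activity look low, and is one untested explanation, alongside toxic nuclear excess, for why this MAD7 fusion often edits so rarely in this yeast. If I needed efficient editing, I'd compare SV40 with the host's Set7 signal across several coding sequences.

Yet that could distort my answer only if I were measuring editing frequency or assuming that untested colonies were mutants. Every clone I receive will have a verified frameshift. However rare it was, its growth no longer depends on where MAD7 went.

I'll use the ordinary design: parent, mutants and complemented strains on three separate days, with flask positions randomized and independent clones as the biological replicates.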